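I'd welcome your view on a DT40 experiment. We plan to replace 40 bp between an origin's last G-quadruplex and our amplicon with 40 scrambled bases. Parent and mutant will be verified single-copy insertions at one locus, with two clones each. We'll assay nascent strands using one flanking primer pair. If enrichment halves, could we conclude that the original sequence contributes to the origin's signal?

Most people would first worry about copy number, but your verified single insertions settle that.

Editing between a landmark and a measuring point also raises the possibility of sampling two different places. That needs their separation to change. With deletions it does: an amplicon drawn less than 200 bp toward the motifs can read about twice as high, even on long strands, so those constructs need primers at matched distances.

You are exchanging 40 bases for 40, and your distances already match. A reproducible halving would therefore support your conclusion. Use the one pair as planned, calibrate it on genomic DNA, and express enrichment relative to a strong endogenous origin in each preparation.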